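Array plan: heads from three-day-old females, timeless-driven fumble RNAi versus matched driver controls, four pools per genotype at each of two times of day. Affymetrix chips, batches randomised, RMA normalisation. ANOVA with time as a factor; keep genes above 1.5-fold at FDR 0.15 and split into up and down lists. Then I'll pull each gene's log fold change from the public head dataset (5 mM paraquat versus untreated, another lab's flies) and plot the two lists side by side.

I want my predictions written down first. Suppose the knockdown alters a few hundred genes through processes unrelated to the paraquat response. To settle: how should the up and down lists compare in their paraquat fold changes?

I first ask whether anything in the procedure could link the two sets of fold changes. Selecting genes at 1.5-fold, about 0.58 log2 units, builds a separation into my knockdown data. But the paraquat ratios come from different flies and their own untreated controls, so my selection noise cannot carry over. False discoveries, roughly 15% of the lists, would likewise have no preferred paraquat direction.

Next I size the chance difference. With roughly 150 genes per list and a paraquat spread of perhaps 0.4 log2 units, each mean has a standard error near 0.03, and their difference one near 0.05. Co-regulated genes are not independent, so if each list behaves like only 40 separate genes, that rises to about 0.09.

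Could list composition create a gap? Genes near background or saturation have compressed ratios, and responsive genes may vary more in any experiment. Those effects mainly change the width of a distribution. To separate the centres, they would need to track direction in both datasets, and with unrelated processes and normalised arrays I expect little of that.

My written prediction is that the up and down lists will have largely overlapping paraquat fold changes, both centred near the value for all expressed genes, probably close to zero. Their centres should differ by no more than roughly 0.1 to 0.2 log2 units, in either direction. A clearly larger, broad separation, with the up list induced and the down list repressed, would count against my supposition and suggest a shared response.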